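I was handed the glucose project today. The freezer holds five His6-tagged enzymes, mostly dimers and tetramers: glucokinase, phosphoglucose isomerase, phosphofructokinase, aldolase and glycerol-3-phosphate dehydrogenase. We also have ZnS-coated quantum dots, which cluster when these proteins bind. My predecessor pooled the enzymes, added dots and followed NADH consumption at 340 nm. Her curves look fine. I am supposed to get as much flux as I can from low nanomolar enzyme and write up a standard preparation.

My first decision is the order of pipetting. The tags bind quickly and tightly, and multimers bridge dots, so an enzyme probably keeps whichever neighbors it first gets. Pooling leaves that to chance and gives up flux. I expect pathway order to beat pooling, and reverse order to be worst. Other labs' results are mixed and the arrangement is unconfirmed, so I will measure the gain myself.

I will start with buffer and dots, add glucokinase, mix gently and wait 10 minutes. The isomerase, phosphofructokinase, aldolase and dehydrogenase will follow in turn, each with the same wait.

In a second tube, I will add a fifth of the dots before each enzyme, leaving 10 minutes between additions. On dots this should help further, presumably because fresh surface captures more protein.

I also need pooled and dot-free controls at identical enzyme concentrations. Everything gets the same final incubation before glucose and cofactors go in. I will read triplicates with the shaker off, since shaking erodes the benefit, and keep the fastest preparation.

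Then I will titrate dots at fixed enzyme, watching for precipitate. To choose enzyme ratios, I will simulate the cascade with constants measured on the dots, because binding speeds up some enzymes.

How will I recognize channeling? I will extrapolate the linear part of the product curve to the time axis. Without channeling, that lag should be τ = Σ Km,j/(Vj − v0), where v0 is the glucokinase rate and Km,j and Vj are each later enzyme's Michaelis constant and maximum rate, with every Vj above v0. I am looking for a shorter lag, resistance to a free enzyme competing for an intermediate, and lower flux when separately loaded dots are pooled just before reading.

Any benefit should show mainly early. Aldolase worries me because it has little driving force. If its substrate stays far below Km and channeling fails, I will purify that intermediate and feed it concentrated to a second set of clusters.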